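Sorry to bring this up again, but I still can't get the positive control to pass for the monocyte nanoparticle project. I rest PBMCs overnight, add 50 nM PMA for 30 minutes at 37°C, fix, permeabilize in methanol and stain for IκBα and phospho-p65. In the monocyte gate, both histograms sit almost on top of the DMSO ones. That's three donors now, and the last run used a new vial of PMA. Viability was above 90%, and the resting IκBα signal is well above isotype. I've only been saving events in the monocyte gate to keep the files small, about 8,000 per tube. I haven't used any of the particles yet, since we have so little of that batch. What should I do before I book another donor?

I'd switch the positive control to LPS. PMA is a weak NF-κB stimulus in primary monocytes at this dose and time, so your assay may be fine. It also makes monocytes stick, so any responders may be staying on the plastic. A staining problem is less likely with two flat readouts and good resting IκBα.

If you have stained cells left, rerun them and save all events. PMA alone, without ionomycin, should lower IκBα and raise phospho-p65 in essentially all T and B cells, so a shift there shows that the stimulus and staining both worked. If many stay unshifted, check the PMA dilution, temperature and fixation.

Then use spare or frozen PBMCs to compare 100 ng/mL LPS in serum-containing medium with PMA and vehicle at 10, 20 and 30 minutes. Phospho-p65 peaks early but should still be detectable at 30 minutes, and IκBα is usually lowest at 15 to 30 minutes. Rest and stimulate in polypropylene, add formaldehyde directly to 2%, and record everything. Check that your CD14 clone tolerates methanol.

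If LPS works, book the donor, even if the monocytes stay flat with PMA. If monocyte recovery drops with PMA, adhesion was contributing. If lymphocytes respond to PMA but monocytes don't respond to LPS, shorten the rest to two hours and try 20 ng/mL TNF for 15 minutes. If nothing responds, stain for phospho-ERK to confirm PMA activity and check IκBα by western blot before replacing antibodies.

Keep saving the particles until this passes, and set a little aside for endotoxin testing, since trace contamination would look like a particle response.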